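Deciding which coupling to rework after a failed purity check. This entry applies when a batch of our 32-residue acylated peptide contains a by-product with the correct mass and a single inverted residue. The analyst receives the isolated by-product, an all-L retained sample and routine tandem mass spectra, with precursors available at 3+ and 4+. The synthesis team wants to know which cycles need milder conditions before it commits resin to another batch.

Locate the inversion before changing any cycle.

1. Isolate 4+ for HCD. Although 3+ has fewer mobile protons, it can give a complete ladder with no site information. This preference rests on one similar peptide, so check it with a known central epimer if available.
2. Acquire twenty spectra per sample at 20% normalised collision energy, because contrast fades by about 40%. Use purified by-product, since all-L material dilutes the difference.
3. Match b and y ions within 10 ppm, keeping charges separate. Divide each by their summed intensity to remove loading differences.
4. Subtract reference from by-product for each y²⁺ ion, the most informative series, and apply a t-test. Independent reference runs should differ by nearly zero.
5. Take the strongest significant increase, y(n). Shortlist about three residues covering 32 − n and 31 − n, because the enhanced cleavage lies one or two bonds past the inversion.
6. Confirm with a synthetic epimer, then rework that residue's coupling. Clear no cycles on a flat profile, since sites outside the middle third may be invisible.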